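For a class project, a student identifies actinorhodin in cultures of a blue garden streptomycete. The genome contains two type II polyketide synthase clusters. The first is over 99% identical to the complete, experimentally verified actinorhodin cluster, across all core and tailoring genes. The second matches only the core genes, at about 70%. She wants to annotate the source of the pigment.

Question 1: When can choosing the best match mislead?

It can mislead when several clusters match moderately, because core similarity mostly reflects ancestry. A weaker match holding the distinctive tailoring genes may then make the entire product.

Question 2: Does that concern apply here?

It does not. Near identity across a complete, verified cluster is strong evidence, so she should assign actinorhodin to the first cluster as usual.

Question 3: How could she check?

Sequence-based assignments have had mixed success across labs. Inactivating that cluster's ketosynthase should remove the pigment, and complementation should restore it.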